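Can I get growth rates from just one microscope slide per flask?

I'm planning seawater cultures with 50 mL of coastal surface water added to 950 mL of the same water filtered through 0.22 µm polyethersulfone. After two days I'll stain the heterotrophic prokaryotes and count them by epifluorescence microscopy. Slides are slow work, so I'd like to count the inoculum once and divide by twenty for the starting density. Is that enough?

Your rates would come out too high, by roughly 0.6 per day. Around a tenth of these cells slip through that filter, so your 950 mL of medium supplies more cells than your inoculum does. They are also smaller on average and a different mix of taxa.

Starting density is N × [D + (1 − D) × f], where N is the whole-water count, D is 0.05 and f is the fraction passing. Use f = 0.12 if you can't count it. That gives 0.164N, over three times your estimate.

It is better to measure f for each batch, as it varies with membrane material. Count whole water, fresh filtrate and a cell-free blank with the same stain and optics. Make the slides on 0.02 µm membranes so that you catch the small cells. If the filtrate exceeds the blank, f is the blank-corrected filtrate count divided by the blank-corrected whole-water count. Otherwise, starting carryover is negligible.

Incubate a flask of medium alone either way, since cells in it may grow, but don't subtract it. Make a time-zero slide for every flask and calculate ln(final/initial)/2 for the daily rate.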